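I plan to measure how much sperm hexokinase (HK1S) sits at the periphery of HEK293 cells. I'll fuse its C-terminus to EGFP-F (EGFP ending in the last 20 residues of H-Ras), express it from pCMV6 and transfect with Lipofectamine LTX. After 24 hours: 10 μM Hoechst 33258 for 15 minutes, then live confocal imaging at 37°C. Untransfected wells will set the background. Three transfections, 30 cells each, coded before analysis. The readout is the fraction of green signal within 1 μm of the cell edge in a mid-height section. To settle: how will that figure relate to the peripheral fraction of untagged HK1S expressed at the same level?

Let's draw the construct first: hexokinase, then EGFP, then the H-Ras tail at the free C-terminus. We might wonder whether the fluorescent protein itself collects at membranes. EGFP alone is soluble and barely does so, but those last 20 residues are a plasma membrane targeting signal. The CAAX cysteine gets farnesylated, two nearby cysteines get palmitoylated, and the attached protein travels through the Golgi to the cell surface. Our fusion leaves that signal fully functional.

How much would that move the number? Take a cell roughly 14 μm across. The outer micrometre is about 27% of the section, or about 40% of the cytoplasm if we exclude an 8 μm nucleus. An evenly spread cytosolic protein would therefore score roughly 0.3 to 0.4. An anchored one might score roughly 0.6 to 0.8, allowing for Golgi and vesicle pools. The tag could double the figure with no contribution from hexokinase.

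Could the anchoring be too slow, or run out of capacity? Lipid modification and delivery take roughly minutes to a few hours, against our 24 hours of expression. The brightest cells may saturate processing and retain some protein internally, but that would only weaken the effect. Untransfected wells correct for autofluorescence and tell us nothing about targeting.

So we should expect the fusion to overestimate the peripheral fraction of untagged HK1S, probably substantially. The two would be close only if HK1S already sits largely at the surface, which this construct cannot reveal. We should use monomeric EGFP without the Ras tail, still at the C-terminus so that any native N-terminal targeting is preserved. EGFP alone and EGFP-F alone then give us soluble and membrane references, and immunostaining untagged HK1S at matched expression, allowing for endogenous HK1, checks the result.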